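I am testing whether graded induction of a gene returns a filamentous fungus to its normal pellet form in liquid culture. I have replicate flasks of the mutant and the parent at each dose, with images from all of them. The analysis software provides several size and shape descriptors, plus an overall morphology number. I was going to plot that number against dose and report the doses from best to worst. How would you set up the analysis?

I would build the ranking from the individual descriptors, because your curve could be level despite real rescue. The overall number depends essentially on solidity divided by aspect ratio, and it ignores size. A recovering pellet may become less elongated while patches of restored hyphae make it shaggy. Both terms then go down, leaving their quotient almost where it started.

Begin by giving each descriptor its own panel, with flask summaries for both strains. Add a panel for the percentage of total fungal area found in pellets. At each dose, estimate the mutant's gap from the parent, taking uncertainty from the variation among flasks. Favour doses that close the gaps in diameter, aspect ratio and pelleted percentage, and say where these give different answers.

If solidity drifts away from the parent, withhold judgement until you have seen the pellet surfaces. You may find healthy extension, physical damage or an outlining error. That look is essential, as the effect has been described on narrow evidence. Finally, see whether hyphal length and length per branch on agar support your order.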